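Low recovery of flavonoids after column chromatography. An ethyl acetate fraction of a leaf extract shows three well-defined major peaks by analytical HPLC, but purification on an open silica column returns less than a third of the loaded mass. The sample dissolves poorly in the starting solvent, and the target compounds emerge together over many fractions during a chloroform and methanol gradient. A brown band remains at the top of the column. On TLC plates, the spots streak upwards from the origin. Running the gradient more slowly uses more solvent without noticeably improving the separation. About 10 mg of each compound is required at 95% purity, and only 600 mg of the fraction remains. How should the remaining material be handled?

Move to reversed-phase preparative HPLC, since the analytical method already resolves the compounds. The streaking and brown band suggest strong adsorption to silica, made worse by poor solubility, so slower gradients will not help.

1. Keep 200 mg in reserve and trial the process on 20 to 30 mg. Weigh the products, as UV peaks can overstate abundance when tannins make up much of the mass.
2. Dissolve in methanol, adsorb onto a little C18, dry, and load onto a C18 cartridge. Elute with 10, 40, 70 and 100% methanol, checking each fraction by HPLC.
3. Transfer the analytical method to a matching 10 × 250 mm column at about 4 mL/min, with 0.1% formic acid. Start with filtered 5 mg injections in the weakest solvent that dissolves them, increasing the load while resolution holds.
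4. Collect peak centres and save the shoulders for reinjection. Evaporate below 40 °C, freeze-dry, and confirm purity by HPLC and proton NMR.

Without preparative HPLC, use Sephadex LH-20 in methanol, which usually gives good recovery and holds back tannins, followed by C18 flash chromatography for mixed fractions.

Pool the mixed fractions from the first column too, since they can be purified the same way. If you still have that silica, a flush with methanol containing 1% acetic acid may recover more.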